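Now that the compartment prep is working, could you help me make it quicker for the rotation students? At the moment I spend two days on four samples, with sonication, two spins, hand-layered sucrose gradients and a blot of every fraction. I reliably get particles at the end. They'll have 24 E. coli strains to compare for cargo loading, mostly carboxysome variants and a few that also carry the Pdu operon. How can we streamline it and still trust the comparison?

I'd have them screen the carboxysome-only strains with a small pelleting prep and save gradients for the best few, handling the Pdu carriers separately. First check that the shortcut recovers your different particles, because a variant that pellets poorly can look like one that loads poorly.

Grow 25 to 50 mL cultures with identical induction, harvest equal OD units and freeze the pellets. Lyse in 1 to 2 mL with lysozyme, nuclease and a mild detergent reagent such as B-PER II for about 30 minutes. Clear at 10,000 × g for 10 minutes, pellet at 50,000 × g for 30 minutes, wash once and resuspend in 100 µL. Two batches of up to 12 should fit into a day, with gels the next morning. If the pellets are too dirty, use a longer spin through a single sucrose cushion.

Score cargo relative to shell protein in the same lane, using a stained gel or two-colour blot within its linear range. Measure lysate cargo too, so expression differences don't pass for loading differences. Each batch needs your reference strain and a cargo-without-shell control to reveal pelleting aggregates. Aim for three independent cultures per strain, randomised across days.

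Before handing it over, split lysates between the quick spins and your full gradient for three strains: the reference, a poor loader and your most altered shell. Compare detergent lysis with sonication on these too, blot the discarded fractions, and check the particles by EM. If the rankings agree and recoveries are similar, go ahead.

The Pdu strains need extra care. Alpha-carboxysomes and Pdu compartments need not co-purify despite similar sizes, so any single prep could miss one population. Split those few cultures before lysis and run your full carboxysome prep and the standard Pdu prep (high-salt detergent lysis, clearing, then 20,000 × g for 20 minutes), both unchanged. Assay both cargoes and probe both shell markers in each, since shell proteins can mix and won't identify the compartment alone. Selectivity may vary with the host, so put carboxysome-only and Pdu-only strains through both preps once.

For the remaining gradients, layer and freeze a batch, thaw them upright overnight in the cold room, and locate peaks by dot blot.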